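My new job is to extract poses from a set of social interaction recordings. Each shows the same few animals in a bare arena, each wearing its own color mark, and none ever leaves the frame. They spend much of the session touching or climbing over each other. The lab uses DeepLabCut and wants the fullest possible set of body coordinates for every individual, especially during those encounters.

Contact is what matters here, and that is where multi-animal mode loses keypoints, even with much more labeling. Since I can tell the individuals apart, I will use a single-animal project (`multianimal=False`) with one body part per individual and landmark: `red_nose`, `blue_nose` and so on. Every name then gets a prediction, with no assembly step to discard it. I will label everyone in each frame, include many contacts, and judge by the share of all held-out, hand-labeled points recovered correctly, since a point that is always predicted can still be wrong.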